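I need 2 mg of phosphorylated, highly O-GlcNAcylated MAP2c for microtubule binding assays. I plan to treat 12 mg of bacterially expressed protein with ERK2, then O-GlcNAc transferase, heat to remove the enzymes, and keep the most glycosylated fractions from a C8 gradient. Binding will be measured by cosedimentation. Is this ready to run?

Your column is being asked to recognise one small change in a population that an earlier step has already diversified. When that background variation exceeds the shift of interest, every fraction can end up with much the same proportion of the desired form.

This is probably why MAP2c's relative, tau, can be enriched for O-GlcNAc on C8 before phosphorylation but not detectably after it. I suspect your phosphoforms would do likewise, so you would discard protein without gaining occupancy.

For tau, the answer is to glycosylate, enrich, reglycosylate the poor fractions and phosphorylate last. That forgoes only a 1.4-fold boost in glycosylation and barely changes ERK2's phosphate total. MAP2c needs a pilot. Fractionate small glycosylated batches with and without prior ERK2 treatment, measuring sugar across each peak, and compare phosphate uptake by enriched and unmodified protein. If it behaves like tau, move ERK2 to the end.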